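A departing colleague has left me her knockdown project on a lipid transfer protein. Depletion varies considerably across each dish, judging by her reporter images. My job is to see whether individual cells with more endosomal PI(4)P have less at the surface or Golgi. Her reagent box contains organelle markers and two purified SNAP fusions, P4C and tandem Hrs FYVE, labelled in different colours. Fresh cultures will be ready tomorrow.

With knockdown this uneven, I need all three pools measured in the very same cell. Parallel digitonin and saponin dishes could never give me that. Fortunately, that arrangement is needed for anti-lipid antibodies, and purified P4C reaches all three with saponin alone.

Nobody has established why, so I should follow the whole recipe. Fixation takes 20 minutes at room temperature, using 4% paraformaldehyde/0.2% glutaraldehyde warmed to 37°C. Two rinses and 20 minutes of 50 mM ammonium chloride follow. Everything then moves onto ice, into pH 7.2 buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂). Staining takes 45–60 minutes with 0.5% saponin, 5% BSA and 500 nM P4C, and FYVE can go in too, marking PI(3)P endosomes. I finish with three cold washes, 2% paraformaldehyde (10 minutes on ice, 10 off), quenching, rinsing and mounting.

The support is mainly qualitative, so I want inhibitor controls, each at 100 nM for 30 minutes. PI-273 should reduce endosomal and some Golgi staining, PI4KIIIβ-IN-10 mainly Golgi staining, and GSK-A1 mainly surface staining.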